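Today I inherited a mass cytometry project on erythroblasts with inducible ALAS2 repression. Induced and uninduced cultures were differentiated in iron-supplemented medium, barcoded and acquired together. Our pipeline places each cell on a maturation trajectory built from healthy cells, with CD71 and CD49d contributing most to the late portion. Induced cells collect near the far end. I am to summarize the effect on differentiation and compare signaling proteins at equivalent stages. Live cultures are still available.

CD71 and CD49d can decline together in heme-starved, iron-loaded erythroblasts whose morphology remains young. That change is in the cells, so metal-tagged antibodies will report it just as fluorescent ones do. A trajectory trained on healthy cells could then put lagging cells at the finish. I cannot count the CD49d channel as corroboration, and matching by trajectory position would amount to sorting on the same doubtful markers.

Before summarizing anything, I will make May-Grünwald-Giemsa cytospins from both arms and have them staged blind, mainly by chromatin condensation and diameter. Slides are imperfect, but they will set the direction. I will add an induced arm differentiated with 1 mM 5-aminolevulinic acid and see whether heme and mature forms recover. The reversal rests on little evidence, so I must test it here and report any mismatch with the trajectory.

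If induced cells prove younger, I will collect uninduced cells on several earlier days and choose a harvest that looks no more advanced. That becomes my signaling control. A deficit that survives this comparison is unlikely to come from delay alone.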